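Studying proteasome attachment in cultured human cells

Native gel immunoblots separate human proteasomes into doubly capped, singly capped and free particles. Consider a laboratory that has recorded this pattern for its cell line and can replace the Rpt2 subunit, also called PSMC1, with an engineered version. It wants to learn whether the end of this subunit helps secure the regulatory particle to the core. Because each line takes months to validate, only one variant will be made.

Remove the complete three-residue HbYX motif. A variant lacking only the terminal residue may retain the tail's stabilizing function, so a normal gel would settle nothing. In budding yeast, that smaller deletion makes Rpt3 and Rpt5 mutants vulnerable to dissociation by the chaperone Nas6, whereas Rpt2 needs the full deletion and even then responds more weakly. Yeast tolerates each full deletion with enough 26S for analysis. These points are not established for human cells, so first verify viability and 26S recovery.

Next, challenge the particles, since weak ones may remain intact at rest. Prepare lysates with 1 mM ATP and 5 mM magnesium chloride, avoiding ATPγS. The yeast doses of 0, 0.1 and 1 µM Nas6 are a starting point for its human counterpart, gankyrin, but confirm that unedited proteasomes tolerate them. Probe native blots for both particles and compare each lysate with its untreated sample. Loss of doubly capped complexes with a rise in free regulatory particle, confined to the variant, indicates weakened attachment. An unchanged pattern remains inconclusive.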